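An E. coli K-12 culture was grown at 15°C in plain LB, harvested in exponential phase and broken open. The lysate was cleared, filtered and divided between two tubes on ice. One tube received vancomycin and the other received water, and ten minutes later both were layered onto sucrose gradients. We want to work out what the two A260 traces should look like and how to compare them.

The prediction follows from the history of the particles in each tube.

1. Absorbance at 260 nm in the ribosomal region comes mostly from rRNA. A peak's area therefore reports an amount of RNA, while its position reflects the particle's mass and shape.

2. Healthy cells supply 30S subunits, 50S subunits and 70S ribosomes, plus polysomes if the preparation preserves them. Precursors mature steadily, so their pool is small.

3. A new peak requires something to change that population. Blocked assembly can do so, but so can a drug with no ribosomal target. Cells kept in vancomycin for about a doubling at 15°C can yield material near 40S, where 50S precursors also run. Lysis is a possible, unconfirmed cause. After such treatment, identifying a precursor takes evidence of early appearance, suitable composition and maturation.

4. That complication requires living cells to have been exposed. Here the culture grew without drug, and vancomycin met only a filtered extract. There was no growing wall to weaken, and both tubes inherited the same particles.

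5. We therefore predict two matching traces with the ordinary 30S, 50S and 70S peaks and no drug-dependent peak between the subunits.

The standard comparison is sufficient. Subtract a blank gradient from each trace, set identical peak boundaries and integrate. Since every area scales with the amount loaded, remove that factor by calculating:

Share of a peak = its area / (30S area + 50S area + 70S area).

Next, divide the 50S area by the 30S area. The large subunit holds about twice as much RNA, so equal numbers of free subunits give a ratio near two. Compare the shares and ratios between paired tubes, using independent lysates to estimate scatter. This experiment needs no exposure series or chase.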